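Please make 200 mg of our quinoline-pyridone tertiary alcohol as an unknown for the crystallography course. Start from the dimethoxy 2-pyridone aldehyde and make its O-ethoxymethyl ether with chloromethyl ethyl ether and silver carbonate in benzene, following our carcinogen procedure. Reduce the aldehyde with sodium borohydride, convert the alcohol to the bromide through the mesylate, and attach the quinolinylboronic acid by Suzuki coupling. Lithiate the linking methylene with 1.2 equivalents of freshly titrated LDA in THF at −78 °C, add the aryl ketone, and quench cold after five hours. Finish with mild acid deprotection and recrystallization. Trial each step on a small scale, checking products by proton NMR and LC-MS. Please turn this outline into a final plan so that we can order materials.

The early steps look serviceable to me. Still, could any of them give a wrong product that passes both checks? The protection could, since the O- and N-ethoxymethyl isomers share a mass and have similar methylene singlets.

Textbook rules favour oxygen with silver, and the exception is something only running the reaction reveals. With this chloromethyl ether and this kind of pyridone, silver carbonate can give entirely the N-isomer, which may later form a coloured anion yet fail to add to the ketone. DIPEA in DMF tends to favour oxygen, though the evidence covers few substrates.

I will therefore order those in place of silver carbonate and benzene. Under our carcinogen procedure, I will stir the pyridone at 0.3 M in dry DMF with 2 equivalents of DIPEA and 3 of chloromethyl ethyl ether for three hours at room temperature, then separate the isomers on silica. The methylene carbon should appear near 91 ppm, against 71 to 78 on nitrogen. Only confirmed O-ether continues through the outline, with trial yields setting the scale for 200 mg.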